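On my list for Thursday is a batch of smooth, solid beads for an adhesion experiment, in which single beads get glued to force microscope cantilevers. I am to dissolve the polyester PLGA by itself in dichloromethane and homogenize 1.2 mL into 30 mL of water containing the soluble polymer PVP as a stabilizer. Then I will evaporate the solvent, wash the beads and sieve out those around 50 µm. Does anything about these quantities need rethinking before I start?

Seeing PLGA, PVP and dichloromethane together makes me work out the oil-to-water ratio, which comes to 4% v/v. That number would matter if I were making porous particles from an 80/20 PLGA/PVP blend dissolved in the dichloromethane. In that single emulsion, pores are micron-scale at 2–2.5%, submicron at 1%, and small or absent from 3%. For micron-scale pores I would have to cut back to 0.6–0.75 mL.

But where is my PVP? It starts in the water, and its job is to stop droplets from merging. The droplets themselves contain only PLGA and solvent. I have no pore former blended into the polyester to be washed out later, and the adhesion experiment calls for solid beads anyway. There is no pore size for me to maximize.

That leaves the usual considerations, diameter and yield. Homogenizer speed and sieving will handle the diameter, and I need only a modest number of beads. I'll use 1.2 mL on Thursday as written.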